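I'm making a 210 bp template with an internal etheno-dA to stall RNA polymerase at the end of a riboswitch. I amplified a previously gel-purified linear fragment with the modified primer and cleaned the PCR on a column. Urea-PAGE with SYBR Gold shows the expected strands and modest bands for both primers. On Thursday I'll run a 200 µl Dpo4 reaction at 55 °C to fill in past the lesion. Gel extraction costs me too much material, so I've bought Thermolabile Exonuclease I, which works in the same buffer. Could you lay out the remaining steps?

Since you can see primers, take out the polymerase and dNTPs before you digest. The shared buffer makes it tempting to use one tube, but Dpo4 keeps working at 37 °C. There your primers can anneal through patches too short to hold at 55 °C and become extended into primer dimers. Your exonuclease attacks only single strands, so whatever Dpo4 converts first will persist, possibly through the last column too.

Here is the plan for Thursday.

1. Set out a column in advance, and purify the reaction the moment it leaves 55 °C. This matters most. Some primer may come through again, but nothing will be there to extend it. Don't try a quick heat kill instead, as Dpo4 is thermostable.
2. Make the eluate up to 180 µl and add 20 µl of 10X ThermoPol, which provides the magnesium needed for digestion. Save a small aliquot.
3. Add 1 µl of Thermolabile Exonuclease I to the cooled sample and give it 4 minutes at 37 °C.
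4. Keep the tube on ice while your block climbs to 80 °C, then return it for 1 minute.
5. Run a final column with two washes, eluting with 10 mM Tris-HCl, pH 8.0.
6. Load the product beside your saved aliquot on both native and denaturing gels. You want full-length template with no primer and nothing new beneath it. Loss of the primer band alone doesn't establish success. If an intermediate band appears, gel-purify or remake the batch, because further digestion probably won't clear it.

If a later PCR leaves no detectable primer by SYBR Gold, you can digest directly in the bypass mixture. I can't offer a tolerable primer concentration, as this guidance rests on one lab's qualitative experience. Also, keep using your linear starting fragment. A plasmid would survive digestion and put you back to cutting gels.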